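A trace of the inducer IPTG, about ten micromolar, can coax useful amounts of protein from a plasmid in bacteria that lack the polymerase it was designed for. Possibly the bacterium's own enzyme fills in. Biological machinery that is off on paper can be surprisingly productive.

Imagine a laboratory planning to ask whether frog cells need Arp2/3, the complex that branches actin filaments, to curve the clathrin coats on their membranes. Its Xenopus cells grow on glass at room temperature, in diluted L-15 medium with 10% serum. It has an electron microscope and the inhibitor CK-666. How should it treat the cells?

Once again "off" is an assumption, and machinery left running can produce nearly normal results. Adding the inhibitor is like withholding the polymerase, and any surviving branches are the unexpected product. They could keep coats curving, so that Arp2/3 appears irrelevant.

Mammalian cells offer a specific warning: in 2–10% serum they retain plentiful branched actin despite CK-666. Whether frog cells do so needs checking. The laboratory should try about 18 hours in 0.1% serum, if tolerated, followed by 4 hours of 200 µM drug in the same lean medium. Solvent-only controls need that diet too, since starvation may reshape coats. The micrographs can then settle whether the treatment worked. Count the coats touching branched networks, which should persist in controls and become uncommon with the drug.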